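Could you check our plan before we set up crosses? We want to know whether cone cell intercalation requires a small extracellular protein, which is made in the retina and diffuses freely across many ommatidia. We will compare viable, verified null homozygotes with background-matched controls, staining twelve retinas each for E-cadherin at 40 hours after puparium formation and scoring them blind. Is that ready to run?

Removing a protein from every cell can be a weak test of rearrangement. With adhesion proteins such as Roughest, homozygotes intercalate normally while certain mosaic clusters fail, probably because junctions respond to inequalities between neighbors. Those proteins need clones, scored by the position of the mutant cells, surrounding ones included.

For that to happen, though, a cell's genotype must determine how much protein its own contacts have. Yours spreads freely across ommatidia, so a small mutant clone would simply be supplied by its neighbors. The homozygote is what actually deprives the cells of it.

Go ahead as planned. Score each cluster as retaining the old junction, stalled at a four-way vertex, completed or abnormally sorted, and compare the defective fraction per retina between genotypes.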